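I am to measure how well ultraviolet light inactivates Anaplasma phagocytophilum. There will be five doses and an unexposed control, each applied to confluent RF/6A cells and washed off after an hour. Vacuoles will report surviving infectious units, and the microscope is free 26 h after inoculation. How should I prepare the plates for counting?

I am counting objects long after they form, and anything that turns over in that interval will be underrepresented. After a gene deletion in mouse testes, for instance, affected cells die, so late samples make the deletion look inefficient.

My disappearing objects are the survivors' vacuoles. If controls lose theirs faster than irradiated samples do, I will also understate the killing.

In RF/6A cells, release starts near 18 h, removing primary vacuoles and creating secondary ones. Counts at 26 h run about fourfold low. So I will add chloramphenicol to 105 µM at 16 h in all wells, including controls, and leave it on. At 24 h I will fix in ice-cold methanol, then stain and count vacuoles positive for DAPI and P44.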